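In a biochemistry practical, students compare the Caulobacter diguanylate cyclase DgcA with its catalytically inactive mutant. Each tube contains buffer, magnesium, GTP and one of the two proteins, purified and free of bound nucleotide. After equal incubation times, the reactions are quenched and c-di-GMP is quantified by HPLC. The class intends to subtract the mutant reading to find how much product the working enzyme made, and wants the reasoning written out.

The signal in each tube is assay background, b, plus newly made product, P. Thus the active tube reads b + P and the mutant reads b.

Inside cells, dead cyclase can suppress c-di-GMP from surviving sources, including pseudogenes, and so understate the baseline. Evidence there is mixed, and cellular work needs checking against empty vector. These tubes contain one purified protein, with no other source or existing pool to suppress. Ordinary subtraction therefore holds, and P = active − mutant. Convert that difference to an amount using c-di-GMP standards.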